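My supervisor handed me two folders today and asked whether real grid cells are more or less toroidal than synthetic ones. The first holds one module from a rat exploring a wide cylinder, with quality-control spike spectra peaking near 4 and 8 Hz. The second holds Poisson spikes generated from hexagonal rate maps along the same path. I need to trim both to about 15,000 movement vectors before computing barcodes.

Those spectral peaks matter, because the synthetic cells lack that rhythm. Shared oscillations probably make the rat's busiest bins its most reliable, while the model's busiest bins collect noise. I should expect high-activity selection to reveal the real torus, and random selection to hide it while revealing the synthetic one. Neither is neutral, so I will apply both to each folder and report them side by side. As a control, I will resimulate with one rectified, mean-one sum of 4 and 8 Hz cosines multiplying every rate, then check that its preference matches the rat's.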